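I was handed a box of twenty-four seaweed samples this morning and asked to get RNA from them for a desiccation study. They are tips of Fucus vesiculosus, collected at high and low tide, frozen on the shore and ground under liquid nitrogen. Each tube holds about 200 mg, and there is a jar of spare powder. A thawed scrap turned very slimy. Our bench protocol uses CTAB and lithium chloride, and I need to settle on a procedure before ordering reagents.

I will use the CTAB and lithium chloride protocol, extracting with chloroform and no phenol.

Slime alone would not justify that choice. If these were agar-producing reds, such as Gracilaria, the long handling and precipitation could cost me most of the RNA, and quick guanidine lysis with a silica column would be the better start. But Fucus is a brown seaweed. Browns carry abundant phenolics and viscous alginate, which are the likely reasons columns do poorly with them, and this is the group where CTAB earns its extra time. I have no reason to change our routine.

I will order the usual reagents and run three extractions from the spare jar, since season and condition can affect recovery. I expect several micrograms from each 200 mg portion. I want a 28S/18S ratio of at least 1.0 and absorbance ratios near 2, though I will not lean on absorbance below about 80 ng/µL. If those look good, I will process all twenty-four tubes and treat the RNA with DNase before the expression work.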